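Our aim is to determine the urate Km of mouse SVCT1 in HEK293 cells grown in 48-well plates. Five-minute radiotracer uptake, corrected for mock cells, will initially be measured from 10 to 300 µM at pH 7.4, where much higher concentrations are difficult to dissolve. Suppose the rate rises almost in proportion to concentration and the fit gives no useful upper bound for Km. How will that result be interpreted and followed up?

**Interpretation.** Near proportionality will be taken to mean that the range is too low to define Km. It will not count as evidence that transport cannot saturate.

**Extension.** We will seek higher concentrations at pH 10. Dianion formation and possible cell stress do not justify excluding it, because mouse SVCT1 in this host can preserve its five-minute tracer rate there. A sodium-matched, mock-corrected comparison using 10 µM labelled urate at pH 7.4 and 10 will come first. Acceptance requires similar five-minute uptake, unchanged buffer pH and undamaged cells.

Once accepted, Krebs–Ringer buffer with 20 mM CAPS at pH 10 will be used for a complete new series up to 1.5 mM. After confirming linearity with time, we will fit its net rates alone to v = Vmax × S/(Km + S).

**Reporting.** Estimates will be designated pH 10 constants, since preserved tracer uptake demonstrates only a similar Vmax/Km. Any claim about physiological affinity will require another pH comparison near 500 µM and will be dropped if rates diverge. If the buffer is not accepted, we will report neutral clearance, v/S, and leave Km undetermined.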